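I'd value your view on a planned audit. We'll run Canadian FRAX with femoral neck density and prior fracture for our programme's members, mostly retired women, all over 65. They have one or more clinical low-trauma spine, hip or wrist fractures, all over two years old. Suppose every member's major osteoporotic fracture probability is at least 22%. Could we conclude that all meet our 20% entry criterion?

You have several kinds of history sharing one input, which tends to understate the riskiest kinds. That probably affects some members. Canadian FRAX's major fracture probability needs multiplying by 1.3 after an old clinical vertebral fracture or at least two fractures, and its hip probability by 1.7 after at least two. A lone hip fracture stays as calculated.

To mislead your audit, though, the error would have to put someone on the wrong side of 20%. Correction only raises a value or leaves it alone, and your lowest would already be 22%. So yes, the conclusion holds. Compare the ordinary output with the threshold, without sorting members by fracture history, and report that everyone meets the criterion.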